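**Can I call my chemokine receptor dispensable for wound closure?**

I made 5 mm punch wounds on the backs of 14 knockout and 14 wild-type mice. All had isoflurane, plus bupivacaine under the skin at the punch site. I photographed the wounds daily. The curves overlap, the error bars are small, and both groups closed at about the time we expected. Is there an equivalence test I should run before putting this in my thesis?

**Accepted answer**

An equivalence test cannot settle this. Bupivacaine at the site can hold back closure for days, removing whatever advantage the wild types had. Its effect therefore need not cancel between groups, and the wounds may still finish on time.

You need the comparison without it:

1. Randomise each genotype to bupivacaine or saline, running all four arms together. Agree on other pain relief for every arm with your vet, bearing in mind that it may affect healing too.
2. Calculate f(t) = area on day t / area on day 0. Per mouse, add up [f(t) + f(t+1)]/2 for the intervals between days 0 and 5.
3. Estimate (knockout − wild type) under saline minus (knockout − wild type) under bupivacaine, with a confidence interval. Size the groups for this contrast from pilot variance.

Masking shows as slower wild types and a smaller genotype gap with the drug. Reports conflict, so let these arms tell you whether it happens in your colony.

For now, write: "No difference was detected under local bupivacaine, which may mask one. The receptor's contribution remains unresolved."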